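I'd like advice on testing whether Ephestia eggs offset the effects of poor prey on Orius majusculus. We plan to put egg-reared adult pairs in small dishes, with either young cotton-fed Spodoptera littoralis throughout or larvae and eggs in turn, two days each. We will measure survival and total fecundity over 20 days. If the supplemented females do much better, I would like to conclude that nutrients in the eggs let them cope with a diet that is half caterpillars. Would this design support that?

The detail that matters is "half caterpillars", which describes your timetable. Adults coming off two days of eggs remove only around a third as many larvae per prey period as adults with nothing else. Your supplemented females could improve simply by eating good food and little of the poor prey, without coping with that prey any better.

First, measure how much prey they take. Run both diets alongside predator-free dishes for two or three cycles, using an identical surplus of larvae. Count larvae and living adults at every change, and confirm that losses on the larvae-only diet stand well above predator-free losses.

Second, subtract those background losses and calculate removal per living adult per prey period. Divide the supplemented value by the larvae-only value. Multiplying this ratio by 0.5 gives a provisional estimate of relative intake, about 15% if the ratio is 0.3. Its accuracy as a measure of what is swallowed has yet to be checked, so report the removal counts too.

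Third, add a group that alternates eggs with no prey. Start half its replicates on eggs and half on the gap, and balance your supplemented group likewise. Expect these females to survive about as well as continuously fed ones and to lay roughly two thirds as many eggs. Intermittent eggs alone can therefore produce what looks like a rescue.

Fourth, check that this control survives, and compare it with your supplemented group. Equal performance means that the larvae add no detectable benefit. Better performance with larvae suggests that they contribute something, while worse performance suggests a remaining cost. Retain larvae-only feeding as the worst case.

If your ratio comes out near 1, you can treat larval intake as roughly halved. If it is much lower, describe any improvement as accompanying sharply reduced prey removal, and leave out the claim that eggs make the bugs more tolerant.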